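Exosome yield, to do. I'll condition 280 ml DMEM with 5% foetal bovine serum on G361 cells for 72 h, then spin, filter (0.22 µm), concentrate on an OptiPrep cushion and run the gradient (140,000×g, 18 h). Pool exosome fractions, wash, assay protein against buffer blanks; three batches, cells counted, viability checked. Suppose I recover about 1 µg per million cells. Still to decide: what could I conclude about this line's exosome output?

The filter and gradient select particles by size and buoyant density, and the protein assay measures whatever ends up in the pooled fractions. None of these steps distinguishes human from bovine material. Foetal bovine serum has its own vesicles, which pass a 0.22 µm filter and band with the cells' exosomes at roughly 1.10 to 1.15 g/ml.

Is there enough bovine material to matter? The medium contains 14 ml of serum, or roughly 500 mg of protein, and I have no depletion step. If 280 ml supports roughly 100 to 200 million cells, my yield is only 100 to 200 µg. Recovering just 0.02% of the serum protein as vesicles and associated material would supply about 100 µg. The gradient and wash will remove most soluble protein, but they will keep the vesicles, so serum could account for a substantial share of the result.

Buffer blanks won't reveal this because they contain no serum. Three batches could agree closely while sharing the same background, and good viability only argues against debris from dying cells. Commercially depleted serum would reduce the background, though I would still need to measure what remained.

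So I could conclude only that the preparation contains about 1 µg of protein per million cells, from cells and serum combined. I couldn't call that G361 exosome output or use it to rank this line against others.

Before starting, I'll switch to vesicle-depleted serum, or wash the cells and collect for a shorter time without serum if they stay healthy. With each batch, I'll incubate 280 ml of identical medium without cells and take it through the whole purification. I'll subtract that background, confirm human vesicles with a human-specific CD63 or CD81 antibody, and report net recovered protein per million cells over the collection period, provided it clearly exceeds the variation in the control.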